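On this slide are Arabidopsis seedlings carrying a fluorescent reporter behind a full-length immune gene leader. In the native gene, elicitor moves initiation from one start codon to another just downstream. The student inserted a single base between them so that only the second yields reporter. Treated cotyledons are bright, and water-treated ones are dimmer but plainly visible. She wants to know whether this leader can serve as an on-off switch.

Rejecting the leader now would blame it for a fixable junction. Her frameshift leaves ribosomes free to scan past the first start and make reporter at rest. She should retain it, put a strong Kozak context before that start, and also insert about 15 nucleotides between the starts, keeping the gap indivisible by three. Do both, since each alone may leave a glow. Induction can withstand the stronger start and need not require native downstream sequence. Only one leader supports this advice, so she should repeat both treatments and blot for residual protein.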